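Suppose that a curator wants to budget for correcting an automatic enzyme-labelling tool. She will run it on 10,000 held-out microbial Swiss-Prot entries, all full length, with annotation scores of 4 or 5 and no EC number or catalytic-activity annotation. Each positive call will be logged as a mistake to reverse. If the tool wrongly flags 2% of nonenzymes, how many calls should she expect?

The tempting answer, 200, assumes that whatever has not been recorded as positive is negative. Wherever records are incomplete, a test's positive calls come from two sources: its own errors and the true cases that the records missed.

Let c be the fraction of these entries that are enzymes, s the fraction of those flagged, and f the true false-positive rate. The flagged fraction is (1 − c)f + cs. With illustrative values of c = 10% and s = 50%, she gets 180 errors and 500 correct calls. Her log would show 680 mistakes, and she would reverse 500 valid labels. She should thus expect more than 200, but the actual excess must come from her own data, and test recall cannot stand in for s.

Even a thoroughly annotated protein may be an enzyme while lacking both annotations. Before reading the calls, she should grade all 10,000 entries from their names, families, Gene Ontology terms and cautions as enzyme, likely enzyme, uncertain or supported nonenzyme. She should then compare mean probability and fraction flagged across grades, treating calls on supported nonenzymes as probable mistakes and calls in the enzyme grades as candidates for updated annotation.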